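Faint fragments in a mass spectrometer might persuade you that a peptide is hard to detect. But some highly charged peptides fragment best at about half the default collision energy, probably because a loosely held proton makes them fragile. The default destroys their useful signal.

You might equally dismiss glial progenitors as a source of dopamine neurons after trying the recipe used for fibroblasts. Change the base medium and drop the chemical cocktail, and they convert well, possibly because they need less help. Both verdicts reflect conditions that suit something else.

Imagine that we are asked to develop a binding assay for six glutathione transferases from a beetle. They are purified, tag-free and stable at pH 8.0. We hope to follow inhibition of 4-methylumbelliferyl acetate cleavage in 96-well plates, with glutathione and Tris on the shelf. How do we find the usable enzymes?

Whenever diverse candidates receive one default, those furthest from their preferred conditions look weakest. Our counterpart to the energy or the cocktail would be routinely added glutathione, and we might reject enzymes that work without it.

That happens among fungal class A isoforms. They can cleave this ester slowly unaided, and glutathione boosts some but silences others. Whether beetle enzymes do so needs testing. Set up two series, with no glutathione and with 5 mM, each with enzyme-free blanks. Start at 2 µM protein and 200 µM ester, and follow fluorescence for an hour. Keep anything clearly active in either series, and develop the binding assay on the glutathione-free reaction for enzymes that support it.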